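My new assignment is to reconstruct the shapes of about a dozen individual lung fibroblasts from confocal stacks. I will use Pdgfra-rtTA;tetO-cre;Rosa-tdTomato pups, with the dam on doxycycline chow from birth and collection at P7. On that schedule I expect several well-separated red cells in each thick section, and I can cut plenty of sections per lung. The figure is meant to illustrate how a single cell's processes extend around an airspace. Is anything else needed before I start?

The dosing deserves a moment's thought. In this strain, experience at the bench is that feeding the nursing mother marks far fewer lung mesenchymal cells than injecting the newborns as well. If I were measuring how much tissue the lineage contributes, the missed cells could make my answer too small. For that job I would give each pup 100 mg/kg intraperitoneally at P0 and continue with the chow.

But I need only a dozen cells whose outlines I can follow, and chow should supply several per section. An unlabeled neighbor does not change the shape of the cell I am tracing. More red cells could actually make tracing harder, because overlapping processes would be difficult to assign to their owners.

I won't use these images to estimate abundance, so low coverage costs me nothing here. I'll go ahead without injections, give the dam chow with 625 mg doxycycline per kg from P0 through P7, and choose isolated cells that lie entirely within the stack.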